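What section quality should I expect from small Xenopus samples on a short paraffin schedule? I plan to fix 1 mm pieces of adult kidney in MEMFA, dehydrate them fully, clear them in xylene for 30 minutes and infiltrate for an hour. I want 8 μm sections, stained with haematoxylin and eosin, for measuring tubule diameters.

Best answer: A quick clearing step chosen for a tiny specimen can mislead, because size predicts solvent exchange only if the interior is reasonably permeable. Xenopus blastulae and gastrulae are about as small as your pieces, yet they are reported to cut better after 12–16 hours in xylene. The probable reason is that their packed yolk holds on to alcohol, which excludes wax.

That concern requires yolk, and adult kidney has none. You have ordinary soft tissue at biopsy size, for which short schedules are standard and prolonged xylene risks brittleness. Expect good ribbons with measurable tubules. Keep your 30 minutes of clearing and your hour of wax, and cut as planned.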